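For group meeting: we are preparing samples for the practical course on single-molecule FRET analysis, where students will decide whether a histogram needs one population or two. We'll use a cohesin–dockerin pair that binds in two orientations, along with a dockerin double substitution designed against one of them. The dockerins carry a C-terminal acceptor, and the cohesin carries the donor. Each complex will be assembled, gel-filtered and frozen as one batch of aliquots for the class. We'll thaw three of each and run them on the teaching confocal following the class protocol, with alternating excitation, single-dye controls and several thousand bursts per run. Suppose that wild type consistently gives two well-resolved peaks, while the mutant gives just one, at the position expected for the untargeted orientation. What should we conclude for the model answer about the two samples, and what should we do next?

Two peaks for wild type and one for the mutant is what two binding orientations predict, so the question is whether anything else would plausibly give us the same pattern. A low-FRET peak could come from free cohesin or a complex with a dark acceptor, especially if some dissociates at picomolar concentration. Alternating excitation separates those species by stoichiometry, though, and the single-dye controls account for leakage and direct excitation. Bleaching during a burst or two molecules passing together would tend to give tails and bridges rather than a reproducible, well-resolved peak.

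A dye sticking in two environments could split a histogram, but both samples have the same labelling positions. It would be quite a coincidence for substitutions designed against one orientation to remove that artefact and leave a peak just where the other orientation should be.

Could the mutant's single peak hide two populations? Fast exchange would put it at an intermediate efficiency, and flipping should require unbinding, which is far slower than a millisecond transit. The wild type also shows that this instrument resolves the two states. A small residual population could still escape notice among several thousand bursts, but that would not change how many components the students' data support. Likewise, three aliquots tell us nothing about variation between preparations, yet the class will use these very batches, thawed and measured in the same way, so we will have tested the reproducibility that matters.

We can therefore write the model answer with good confidence. Wild type needs two populations, consistent with two binding orientations, while the mutant needs one, consistent with the untargeted orientation and no detectable binding in the other. Our next step is to use these runs as the reference histograms and release the remaining aliquots for the course.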